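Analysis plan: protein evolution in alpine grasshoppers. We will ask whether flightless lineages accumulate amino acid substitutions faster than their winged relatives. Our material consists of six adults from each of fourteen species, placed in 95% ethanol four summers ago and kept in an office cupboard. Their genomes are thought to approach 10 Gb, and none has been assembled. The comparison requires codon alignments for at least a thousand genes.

We will try RNA from the stored grasshoppers before paying for recollection or DNA sequencing. Spiders kept this way can yield thousands of shared genes, probably because dehydration slows RNA decay, whereas shotgun reads would be mostly noncoding and capture returns only baited loci.

Keeping vouchers, we will grind whole animals over liquid nitrogen, extract with TRIzol scaled to body size plus glycogen, and sequence amplified cDNA from the best extracts. Success in grasshoppers is plausible but needs checking, so we will first assemble a few, including the oldest, and assess BUSCO completeness.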